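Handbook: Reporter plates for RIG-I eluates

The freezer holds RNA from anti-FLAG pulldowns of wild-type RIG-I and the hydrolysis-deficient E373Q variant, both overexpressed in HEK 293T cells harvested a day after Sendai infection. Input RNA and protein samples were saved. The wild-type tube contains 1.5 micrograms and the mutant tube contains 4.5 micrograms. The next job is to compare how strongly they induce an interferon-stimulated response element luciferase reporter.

1. Design the plate for an E373Q signal near background. The yields suggest one-third of wild-type activity per nanogram, but that assumes unchanged viral RNA capture. Unable to release host duplexes, the mutant apparently fills with them in place of viral ligands, making the gap much larger.

2. Add irrelevant-protein and RNA-binding-mutant pulldowns from infected cells, because so weak a signal needs a measured baseline.

3. Transfect 250 ng per well in 24-well plates, alongside serially diluted wild-type RNA. This curve converts background-subtracted luminescence into relative activity per mass, A.

4. Multiply A by Y, the mutant-to-wild-type ratio of RNA yield per recovered protein. Equal protein recovery would make Y three. Dilution predicts a product near one, while much less indicates lost stimulatory RNA. Report an upper bound for background readings.

5. Test the explanation, since competition is inferred. Look for 28S enrichment over input, quantify viral RNA in inputs and eluates to separate reduced infection from reduced capture, and mix the eluates to detect reporter inhibition.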